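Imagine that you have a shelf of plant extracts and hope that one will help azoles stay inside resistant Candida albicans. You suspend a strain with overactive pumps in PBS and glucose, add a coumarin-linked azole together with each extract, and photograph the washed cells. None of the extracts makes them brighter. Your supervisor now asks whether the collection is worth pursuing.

You cannot answer yet, because even perfect pump inhibition might leave those cells dark. Those conditions work for rhodamine, whereas this azole appears to need growing cells. That explanation is inferred, so check it by staining a susceptible strain in both buffer and YPAD. Once that control glows, retest the extracts in growing YPAD cultures, starting with 1 µM probe for two hours. Follow the signal over time and score before any late surge. Your probe is itself an antifungal, and eventually it may make membranes leaky, imitating a hit.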